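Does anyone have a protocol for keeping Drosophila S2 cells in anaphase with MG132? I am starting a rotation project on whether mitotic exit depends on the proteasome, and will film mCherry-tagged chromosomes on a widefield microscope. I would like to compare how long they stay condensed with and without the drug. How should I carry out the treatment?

Start with early dosing plus cell selection, because S2 cells given 20 µM MG132 at anaphase onset still exit, probably through slow buildup of inhibition. Mark many metaphase cells in drug-free medium at 25°C, acquire one 5-minute multipoint round, then add MG132 to 20 µM. Keep those entering anaphase 30–60 minutes later, which arrest for hours, and expect to lose others to metaphase arrest. Score whole movies, since arrested cells often revert to a metaphase-like state. Include a vehicle dish, and plot outcome against time from dosing to onset to confirm your window.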